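**Combining CRISPR activation and repression in E. coli**

When activation and repression share dCas9, the obvious design activates with an MS2 scaffold RNA (scRNA), which recruits MCP-SoxS, and represses with a plain sgRNA. In plasmid-based E. coli reporter circuits, inducing that sgRNA strongly lowers activation even when it has no target in the circuit. When both guides target one gene, activation is very weak even with the sgRNA uninduced. Results differ between labs, so check your own system.

**Why it happens**

The cause is not established. The sgRNA may outcompete the scRNA for limited dCas9, through tighter binding or greater abundance. Leaky sgRNA expression could explain the weak activation without induction.

**What to do**

Put the same MS2 scaffold on both guides. It seems wrong to repress with a guide that recruits an activator, but an scRNA bound downstream of a promoter represses it, even with MCP-SoxS present. Compared with using a plain sgRNA, matching the scaffolds restores good activation of a jointly regulated gene and removes the interference from a targetless guide.

Let position set each guide's function. A workable setup uses the b2 scaffold with one 3′ MS2 hairpin, strongly expressed MCP-SoxS, an activation site 81 bases upstream of the transcription start, and a repression site downstream of the promoter. Don't assume that an scRNA represses as strongly as a plain sgRNA.

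Shortening the sgRNA by four bases is only a partial fix. It removes the targetless interference, but leaves almost no activation when both guides target one gene. Don't count on extra dCas9 either: its benefit is not established, and high levels are toxic.

**How to check**

Measure output with neither guide induced, each alone and both together. Repeat in a control circuit that lacks the repressing guide's binding site. Look for two failures:

- Inducing the repressing guide lowers activation in the control.
- Activation is much weaker in the full circuit than in the control, even with the repressing guide uninduced.

**Limits**

The problem and the fix are shown in small circuits in one strain. The interference is reportedly absent in yeast and mammalian systems using orthogonal Cas proteins or scRNAs in both roles. Native genes, direct dCas9-activator fusions and circuits with many guides remain open, so run the check there too.

**The decision**

For a new circuit, start with matched scaffolds and run the check. Keep an existing mixed design if it shows neither failure. Otherwise, match the scaffolds and check again, confirming that repression is strong enough at your target.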